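At pH 9.4, two hard-to-see protons in a labelled hyaluronan sugar are best observed together by NMR. Generic rates of exchange with water point to pH 8 or below, probably because these protons behave atypically. A search bounded by other molecules' numbers can exclude the answer.

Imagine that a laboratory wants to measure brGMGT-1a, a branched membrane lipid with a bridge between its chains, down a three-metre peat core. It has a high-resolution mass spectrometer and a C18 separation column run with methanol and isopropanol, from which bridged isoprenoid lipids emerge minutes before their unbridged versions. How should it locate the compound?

Again the handiest guide comes from other molecules, and will pull the search towards their behaviour. The isoprenoid timing, like the generic exchange rates, could confine attention to the wrong range, making the peat seem barren.

In marine extracts, brGMGT-1a emerges after its unbridged version, brGDGT-1a, in two peaks about 0.4 and 0.7 minutes later. Nobody knows why, and peat may hold different isomers, so this is only a starting expectation. Search that first minute at m/z 1019.994, then the whole run. Fragment each candidate, since a bridged molecule should resist losing a whole chain, and establish the local timing with a characterised peat extract.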